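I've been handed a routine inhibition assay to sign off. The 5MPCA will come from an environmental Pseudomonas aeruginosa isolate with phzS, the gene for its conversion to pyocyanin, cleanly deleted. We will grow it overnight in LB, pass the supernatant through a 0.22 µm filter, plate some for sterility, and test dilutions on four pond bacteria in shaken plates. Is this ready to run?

Live producer cells overgrowing the targets would be most people's first thought, but filtration and the sterility plate cover that. My hesitation is that no step measures the active ingredient. We're taking the removal of a consumer as proof of a surplus, and metabolism doesn't guarantee one. Supply may falter too, or the material may drain elsewhere.

Disrupting phzS can leave P. aeruginosa supernatant without substantial 5MPCA. Why is unknown, though a need for partly intact PhzS is one possibility, and a clean deletion would leave none. The evidence comes from one other background, and other labs' results are mixed, so for our isolate this is only a suspicion. If it holds, I'd list the pond bacteria as tolerant of something they never met, or blame it for another metabolite's effects.

So I won't sign yet. I'll mix a clarified aliquot 1:1 with methanol and request positive-mode LC-MS, looking within 10 ppm of m/z 239.0815. A substantial peak would let us proceed. Otherwise we'll use E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, confirmed the same way. It should grow overnight in LB at 30 °C, under selection provided our targets tolerate the antibiotic. I'll titrate dithiothreitol alone on each target, then add 5 mM, if tolerated, to all filtrates just before use to increase activity.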